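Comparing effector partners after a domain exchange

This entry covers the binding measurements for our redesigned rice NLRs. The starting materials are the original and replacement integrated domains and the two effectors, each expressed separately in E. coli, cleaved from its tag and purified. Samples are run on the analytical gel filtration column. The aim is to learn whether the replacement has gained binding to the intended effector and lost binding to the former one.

When a complete chimeric NLR is precipitated from leaves, the former effector can accompany it through regions outside the exchanged domain, which calls for a deletion control. These tubes hold only an isolated domain and an effector, so complex formation can be assigned to that pair in the ordinary way.

1. Run each protein alone, because its own elution position is the reference for any shift.
2. Mix each domain with each effector at equal molar concentrations and incubate consistently, so that the four combinations are comparable.
3. Run the original domain with its known effector first, to confirm that the conditions support binding.
4. Run the remaining mixtures with the same buffer and injection volume, since changes in either can move peaks.
5. Examine peak fractions by SDS-PAGE, because an earlier peak should contain both partners before you call it a complex.
6. Report shifted co-elution as binding, whichever effector is involved. Report unchanged profiles as no detectable binding, since weak complexes can separate on the column. Claims about immune activation need their own assay in plants.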